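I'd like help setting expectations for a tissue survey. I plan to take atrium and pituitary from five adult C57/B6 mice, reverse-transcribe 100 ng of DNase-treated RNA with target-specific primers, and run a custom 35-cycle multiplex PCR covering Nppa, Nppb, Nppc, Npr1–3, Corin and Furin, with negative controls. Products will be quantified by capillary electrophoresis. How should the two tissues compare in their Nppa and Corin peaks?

Atrial myocytes are the main source of ANP and also make corin, the protease that activates it. The pituitary's natriuretic system centres instead on CNP and furin. As a rough estimate, 100 ng of total RNA holds a few billion mRNA molecules. Atrium might contribute tens of millions of Nppa copies and a few hundred thousand Corin copies, with pituitary lower by several orders of magnitude for Nppa and probably by two or more for Corin.

Saturation is the main concern. A typical reaction can make roughly 10¹² copies of a product, which atrial Nppa would reach in about 15–20 cycles and Corin in about 22–28. Thirty-five cycles allow roughly a billionfold amplification at realistic efficiency, so even a few hundred pituitary templates could give a visible peak. This compresses the difference, but erasing it would require the trace targets to reach the same plateau while competing with more abundant transcripts such as Furin.

A primer pair could also fail in the multiplex and make an expressed gene look absent. However, atrium is a positive control for both pairs, so clear atrial peaks exclude that explanation for a blank pituitary trace. Competition is more plausible in atrium itself, where Nppa could consume shared reagents and depress Corin, particularly if universal primers are used. A very weak Corin peak beside an enormous Nppa peak would call for attenuating the Nppa primer or reducing the input.

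Both peaks should therefore be clearly larger in atrium, with Nppa dominant and possibly off scale, and Corin smaller but detectable. Pituitary should show small or absent peaks for both, with Furin and Npr2 confirming amplifiable RNA. The tissue pattern should hold, although converting peak ratios to fold differences would require an RNA dilution series demonstrating a proportional response.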